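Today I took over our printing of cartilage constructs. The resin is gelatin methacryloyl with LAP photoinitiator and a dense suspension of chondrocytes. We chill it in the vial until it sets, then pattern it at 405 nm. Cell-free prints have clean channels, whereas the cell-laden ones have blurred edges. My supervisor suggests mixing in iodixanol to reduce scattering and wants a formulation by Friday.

I should mix the iodixanol straight into the resin and print as usual. Using index ≈ 1.335 + 0.0016 × percent iodixanol gives about 22% w/v for a target of 1.37. The dissolved protein raises the index too, so I will check the complete resin on the refractometer and may need less.

Order of addition would worry me if this were native collagen I set by warming. That material depends on fibril assembly, which a few percent iodixanol can prevent, so it has to gel before exposure. Our resin is gelatin methacryloyl. Gelatin-containing resins can still set on cooling at 22% iodixanol, and the permanent network comes from covalent bonds formed under light. No step relies on collagen fibrils, so I have no reason to redesign the process.

I will keep the formulation isotonic, add the cells, chill the vial and run our normal exposure series. Then I will choose the concentration and dose that give the cleanest channels, check viability and measure stiffness after the prints have equilibrated in medium.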